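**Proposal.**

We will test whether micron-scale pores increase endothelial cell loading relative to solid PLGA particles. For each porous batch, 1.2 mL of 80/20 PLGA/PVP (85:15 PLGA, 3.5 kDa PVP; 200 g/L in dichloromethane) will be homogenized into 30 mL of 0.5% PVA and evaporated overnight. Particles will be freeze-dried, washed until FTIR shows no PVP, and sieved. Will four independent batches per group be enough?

**Review.** Leftover PVP affecting attachment is the obvious concern, but your FTIR criterion deals with that.

I would look instead at the generous loading of each bath, chosen with no intermediate level for comparison. Raising an input often helps only until a competing process overtakes the useful one, and replication merely repeats the shortfall. In yeast, very high levels of the receptor used for auxin-triggered protein destruction can leave more target than moderate levels, possibly because the excess stops bridging target and machinery.

Your oversupplied input is oil, at 4% of the bath volume. Pores will be small or absent, perhaps because PVP leaks from slowly hardening droplets. You would be comparing two nearly solid materials, and might conclude that pores do nothing for cells.

Settle the ratio before the replicate count. This blend gives micron-scale pores at 2–2.5% v/v and loses them from 3%. Don't retreat below dichloromethane saturation, roughly 1–1.5%, because at 1% the pores are submicron. As the window rests on limited imaging, make pilot batches with 0.45, 0.6, 0.75 and 0.9 mL and inspect several particles from each by SEM. Then repeat the best condition, probably 0.6 or 0.75 mL, and use its batch-to-batch variation in cells per particle to decide whether four is enough.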